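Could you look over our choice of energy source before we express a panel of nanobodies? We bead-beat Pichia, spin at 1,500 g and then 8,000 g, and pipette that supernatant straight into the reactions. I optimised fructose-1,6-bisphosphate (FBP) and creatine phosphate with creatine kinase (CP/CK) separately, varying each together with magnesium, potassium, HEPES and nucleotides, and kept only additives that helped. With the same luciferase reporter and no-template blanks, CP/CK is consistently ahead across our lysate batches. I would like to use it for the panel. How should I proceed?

Go ahead with CP/CK. I would question a poor FBP result if the lysate had been gel-filtered or dialysed. Those treatments probably remove small molecules that glycolysis needs, and remaking Pichia lysate without them can reverse the ranking. Your supernatant goes directly from the centrifuge into the reaction, so that loss has not occurred. You also tuned both sources and used a common reporter, which means you can take the comparison at face value.

Fix the CP/CK recipe at your best settings and keep the lysate preparation as it is. Try a few nanobodies at small scale first, checking soluble yield and binding, because luciferase output will not tell you how well they fold. Then run the whole panel, including a luciferase reaction and a no-template blank with each lysate batch so that you can distinguish a weak batch from a difficult construct.

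There is no need for another round of FBP tests. Its advantage in crude lysate is not guaranteed, and your own repeated measurements are the right basis for this decision.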